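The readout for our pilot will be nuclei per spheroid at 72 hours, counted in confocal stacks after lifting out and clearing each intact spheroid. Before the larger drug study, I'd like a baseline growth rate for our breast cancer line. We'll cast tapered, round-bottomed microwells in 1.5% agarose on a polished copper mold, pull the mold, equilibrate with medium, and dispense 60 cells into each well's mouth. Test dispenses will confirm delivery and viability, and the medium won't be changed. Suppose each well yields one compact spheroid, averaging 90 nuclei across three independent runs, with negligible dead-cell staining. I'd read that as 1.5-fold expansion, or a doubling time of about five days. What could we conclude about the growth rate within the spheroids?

The arithmetic holds: 90/60 is 1.5, which over three days gives a doubling time of 5.1 days. I need to check that those counts describe the same population.

A cleared spheroid of 90 cells is only several cells across, so I don't expect imaging depth to hide many nuclei. Hypoxia is implausible at that size, and so few cells should barely deplete even a few microlitres of medium per spheroid in three days.

The copper mold could leave ions in the agarose and slow growth without killing. Brief casting and equilibration should limit exposure, but I don't know the wash volumes, and any residue stays throughout culture. I can't quite dismiss that.

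Then there is the denominator. Sixty is the number delivered to the mouth, whereas 90 is the number in the object lifted out. The taper should funnel cells down, but it can't make them all join. Cells that lodge on the wall, remain loose or die early get left behind. Test dispenses don't measure incorporation, and one compact spheroid doesn't prove it was complete. Negligible dead-cell staining in that spheroid says nothing about cells outside it.

Would plausible losses matter? If 45 cells founded the spheroid, it doubled in three days. If 30 did, the doubling time was about 1.9 days. Both give exactly the same endpoint, and an initial pause during aggregation would hide faster subsequent growth too.

So I can conclude that the yield is 1.5 recovered nuclei per dispensed cell. That is roughly a lower bound on net expansion within the spheroids, whose doubling time could be much shorter than five days. Before adopting a baseline, I'll check copper once in medium incubated with the cast gel, and lift, clear and count sister spheroids just after compaction, at around 24 hours. I'll calculate growth from that count to the matching 72-hour count.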